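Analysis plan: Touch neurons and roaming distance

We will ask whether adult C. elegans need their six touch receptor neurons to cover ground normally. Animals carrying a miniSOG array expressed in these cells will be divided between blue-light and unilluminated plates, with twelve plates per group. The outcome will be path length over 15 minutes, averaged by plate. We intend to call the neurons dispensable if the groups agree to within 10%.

Agreement alone will not support that conclusion, because touch-neuron miniSOG can impair crawling in darkness, leaving ablation little to remove. The evidence is limited to one strain and laboratories disagree, so we will establish our own baseline. The first analysis will compare unilluminated carriers with array-free siblings and with wild type, all hermaphrodites recorded undisturbed on food. We will interpret the ablation contrast only if carriers travel as far as both. A shortfall against either will make a null inconclusive, and we will move to an independent line or acute silencing.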